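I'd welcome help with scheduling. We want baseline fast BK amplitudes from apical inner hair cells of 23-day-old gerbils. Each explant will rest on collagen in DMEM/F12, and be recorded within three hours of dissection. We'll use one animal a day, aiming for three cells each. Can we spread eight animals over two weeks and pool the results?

You might wonder about an age drift over the fortnight, but every animal is used at 23 days. Your plan also resembles a riskier one, because mature cells are placed in a fluid that weakens an input they depend on. Given time, such cells can revert. With inner hair cells, millimolar calcium reduces resting transducer current. Although they remain recordable for over a week, they lose fast BK by about day 5 and regain an immature inward rectifier. That is why longer cultures benefit from 40 µM calcium.

Reversion takes days, however, and yours are recorded within three hours. They are acute preparations, however long the whole project runs. Keep your medium and your schedule, and pool the results. Average the cells within each gerbil, and report the mean and spread across the eight animals.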